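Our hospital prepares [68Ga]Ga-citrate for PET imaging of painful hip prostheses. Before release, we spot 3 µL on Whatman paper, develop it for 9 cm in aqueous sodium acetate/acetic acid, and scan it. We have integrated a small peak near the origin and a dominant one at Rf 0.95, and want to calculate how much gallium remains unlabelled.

Suppose that x% is unlabelled. On this paper, a fraction k can join the product at Rf 0.95, leaving the remainder near 0.2. Ignoring colloid, apparent purity is 100 − x + kx, which is kx too high. Because k is unknown, remove it by using iTLC-SG in acetate, where gallium runs at 0.1 and product at 0.9. The origin percentage, corrected for background and decay, then equals x plus colloid. Subtract the origin percentage of a second iTLC-SG strip, developed in acid-citrate-dextrose, to obtain x. Evidence across laboratories is mixed, so verify that eluate alone stays near the origin in acetate.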